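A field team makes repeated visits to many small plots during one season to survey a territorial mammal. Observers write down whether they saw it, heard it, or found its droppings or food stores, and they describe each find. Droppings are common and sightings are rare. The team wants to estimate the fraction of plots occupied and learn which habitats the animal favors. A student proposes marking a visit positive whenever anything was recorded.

**1. The student's shortcut would probably overstate occupancy and could understate habitat preferences. Why?**

It accepts every record as true. Yet old droppings and stores can look fresh, and even a correctly identified call may come from outside the plot. If three signs each have a false rate of a few percent, an empty plot can score positive on nearly one visit in ten. Repeated visits add more chances, so poor habitat starts to look inhabited.

**2. Should the team trust direct signs and discard the droppings?**

No. Calls can mislead, and droppings may provide most of the true detections. Certainty belongs to the individual observation. The team should keep a binary record for every sign, plot and visit, then grade detections by fixed rules. A confident sighting is unambiguous, as are droppings that must be recent, such as pellets still bound by mucus. Other fresh-looking droppings, stores alone and calls are ambiguous. Old sign and calls not clearly inside become zeros. One sign type can thus supply both grades.

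**3. How should the graded records be analyzed and checked?**

Assign each plot a hidden state z ~ Bernoulli(ψ), with logit(ψ) depending on habitat. For sign s, write

y_s ~ Bernoulli(z·p_s + (1−z)·f_s).

Each sign has its own detection probability on occupied plots, p_s, and on empty plots, f_s. Allowing f_s matters far more than simply listing signs separately. Unambiguous detections have f = 0, so they establish occupancy and help the model tell the rates apart.

Give each rate a logistic regression with few covariates, fit by MCMC, and make posterior predictive checks for every sign. Report 1−∏(1−p_s) and 1−∏(1−f_s) as the overall true and false detection probabilities. Then compare occupancy and habitat effects after pooling signs, fixing all f at zero, and tightening the confirmation rules.

Signs must be independent given occupancy, and confirmations must be correct. With few plots or confirmations, simplify and test other priors. Because true occupancy is unknown, differences among fits show sensitivity to assumptions and do not prove accuracy. Rates also vary by region, so the team should estimate its own.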